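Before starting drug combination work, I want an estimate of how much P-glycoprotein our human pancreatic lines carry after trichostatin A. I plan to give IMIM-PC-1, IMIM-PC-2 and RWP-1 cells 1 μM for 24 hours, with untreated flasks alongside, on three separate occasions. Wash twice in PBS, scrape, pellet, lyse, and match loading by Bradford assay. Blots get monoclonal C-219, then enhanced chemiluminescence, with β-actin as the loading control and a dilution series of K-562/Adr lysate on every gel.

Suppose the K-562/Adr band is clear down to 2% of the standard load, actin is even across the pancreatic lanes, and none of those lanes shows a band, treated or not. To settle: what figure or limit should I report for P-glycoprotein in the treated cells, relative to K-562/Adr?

My film responds to C-219 bound to its epitope at about 170 kDa, so an empty lane means either little P-glycoprotein or something hiding it. If the protein were absent, I would see exactly this pattern: even actin, a working standard and no band. Cross-reaction with a relative such as MDR3 could only add signal, so it cannot undermine an upper limit.

Could these cells make a variant that the antibody misses? C-219 recognises a short, conserved linear sequence present in both cytoplasmic halves of the transporter. Glycosylation and native folding do not determine that recognition on a denaturing blot. A full-length pump would have to lose both sites, in all three lines, which I find very unlikely.

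I also wonder about recovery, because actin is easily extracted, whereas a large membrane protein can be left in the pellet or aggregate on boiling. The standard already shows that transfer and detection work. If I prepare it in the same detergent buffer and heat all samples gently, a large selective loss from the pancreatic lysates is implausible.

I would report P-glycoprotein as undetected in all three lines after 1 μM trichostatin A for 24 hours, below about 2% of the K-562/Adr level per unit of total protein, assuming the pancreatic lanes match the full standard load. That is at least roughly fiftyfold lower. The untreated cells share this limit, so I cannot give a fold change or exclude induction beneath it.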